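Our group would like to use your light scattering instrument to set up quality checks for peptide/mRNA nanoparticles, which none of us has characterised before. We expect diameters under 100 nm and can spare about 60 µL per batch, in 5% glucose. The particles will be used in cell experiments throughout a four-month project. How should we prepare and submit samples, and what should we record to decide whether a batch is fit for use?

Your 60 µL should be enough for size measurements in a low-volume cuvette. Send a pilot batch first so we can confirm the cuvette and concentration. Around 20 to 50 ng/µL mRNA is a reasonable start.

Prepare particles in RNase-free, 0.2 µm filtered glucose, avoiding bubbles. Don't filter or spin the finished particles, as that hides aggregates. Submit them unfrozen in low-binding tubes on the day of mixing, with a glucose blank, labelled with concentrations, peptide/RNA ratio, lots and mixing time.

Take three readings at 25 °C at a fixed time after mixing, such as 30 minutes. Use the viscosity of 5% glucose, about 1.0 mPa·s, since the water setting inflates sizes by roughly 15%. Record Z-average, polydispersity index (PDI), intensity distribution, count rate and attenuator, and save the correlation curves.

Provisionally, accept batches under 100 nm with PDI below 0.3, repeats within about 5% and no persistent aggregate peak. Tighten those limits after three to five independent batches have worked in cells. Also check RNA binding by gel or RiboGreen, plus expression and viability, because size alone cannot establish fitness. Zeta potential usually needs a separate, larger sample.

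For a four-month project, keep particle age consistent, most simply by mixing fresh from frozen single-use stocks. Over weeks at 4 °C, WRAP5 particles can grow and become less toxic while staying under 100 nm and expressing well. Other peptides may differ, so if you store batches, record their age, remeasure size before use, and compare expression and toxicity with a fresh mix on the same plate.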